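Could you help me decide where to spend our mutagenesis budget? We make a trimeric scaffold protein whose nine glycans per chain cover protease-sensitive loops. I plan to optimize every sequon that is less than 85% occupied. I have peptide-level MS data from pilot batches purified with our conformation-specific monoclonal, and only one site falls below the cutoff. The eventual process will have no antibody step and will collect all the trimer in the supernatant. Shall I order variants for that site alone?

First, remeasure occupancy on trimer purified by tag capture and size exclusion, and choose your sites from those values. Your process will collect all secreted trimer, whereas the monoclonal selects a subset. That selection can raise apparent occupancy by around 20 percentage points or more, even far from the epitope. A site that comfortably passes your cutoff could fail it in the real product.

1. Express a His-tagged scaffold in at least two independent productions. Divide each harvest between nickel resin and your monoclonal. More antibody-only batches would simply repeat any bias.

2. Run the nickel eluate through size exclusion and keep the trimer peak, since monomers and dimers also carry the tag. Verify it on a native gel, which establishes size but leaves folding uncertain.

3. Digest and measure both portions identically. For each site, divide the glycosylated peptide signal by the sum of the glycosylated and unglycosylated signals.

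4. Judge each site's difference between routes against its spread between productions. Don't average the nine sites, because most may agree and conceal the ones you need to fix.

5. For a further check, isolate and analyze trimers from the antibody flow-through. With a fraction f of trimers captured, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

6. Apply your 85% cutoff to the tag-purified values, label every figure with its route, and order the variants. Evaluate them by the tag route too.

Please don't just subtract 20 points from the pilot data. That rough size rests on limited evidence, the affected sites may differ, and an antibody hindered by a glycan could bias the result downward. Neither route sees protein degraded before secretion.

If you must order now, treat the list as provisional, because other sites may be substantially emptier than they look. Your existing numbers would be the right basis if you decided to manufacture with the monoclonal.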